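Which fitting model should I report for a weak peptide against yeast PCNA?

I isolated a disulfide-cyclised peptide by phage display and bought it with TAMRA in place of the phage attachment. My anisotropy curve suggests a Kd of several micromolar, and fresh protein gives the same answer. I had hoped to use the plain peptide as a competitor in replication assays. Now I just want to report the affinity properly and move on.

Use the quadratic model, f = [S − √(S² − 4RL)]/(2L). Here f is the fraction bound, R and L are total PCNA and labelled peptide, and S = R + L + Kd. Report the answer as the affinity of the TAMRA conjugate, because you have not yet measured the peptide you want to use.

Putting dye where the phage sat feels safe, but a dye can make clashes or alter a conformation in ways the fusion did not. Even a nanomolar peptide can then look micromolar. Fresh protein would simply reproduce that error. I cannot give you odds, as the evidence is sparse.

Buy the plain peptide and compete it against your existing conjugate. A weak tracer is usable: keep it near 1 nM, add enough PCNA to bind 50–80%, and fit the full competitive equilibrium using the tracer's own Kd. If the IC50 lands near the PCNA concentration, switch to surface plasmon resonance. Labelling the opposite end may also give you a better tracer.

Move on only if the plain peptide binds weakly too.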